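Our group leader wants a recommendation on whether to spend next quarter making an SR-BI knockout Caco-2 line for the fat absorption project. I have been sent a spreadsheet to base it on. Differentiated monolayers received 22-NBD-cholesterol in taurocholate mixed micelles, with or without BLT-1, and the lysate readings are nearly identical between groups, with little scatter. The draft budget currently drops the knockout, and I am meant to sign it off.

Signing now could cancel work on a receptor that matters a great deal. A flat NBD result is expected under these conditions, even when BLT-1 would remove more than 60% of 21-methylpyrenyl-cholesterol uptake. Tight replicates cannot make up for that blind spot.

My recommendation has to wait for a small pilot. I'll supply each probe at 5 µM in 5 mM taurocholate mixed micelles for three hours, with 10 µM BLT-1 or vehicle. After a 2 mM taurocholate wash and lysis in 0.5% SDS, I'll read pyrene at 330/400 nm and NBD at 470/530 nm against lysate standards.

If only pyrene falls, I'll back the knockout. If both fall, I need to see whether that persists without SR-BI. If neither does, I'll check the inhibitor and receptor expression.

Published experience is limited and inconsistent, so our cells must confirm the pattern. I'll also budget carrier, ezetimibe and knockdown checks before treating NBD as a passive baseline, since high-dose ezetimibe in Caco-2 and SR-BI loss in mouse macrophages can both lower its uptake.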